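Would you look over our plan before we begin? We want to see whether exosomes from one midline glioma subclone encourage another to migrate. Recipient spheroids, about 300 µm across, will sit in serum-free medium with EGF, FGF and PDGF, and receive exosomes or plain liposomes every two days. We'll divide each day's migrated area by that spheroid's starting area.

Most reviewers would ask about uneven spheroid size, but your normalisation addresses that. My concern is that the cells being treated are themselves a source of the treatment. This raises the baseline and shrinks whatever difference you can add. Immunologists meet it when dendritic cells activate a self-reactive T cell without being fed its antigen, probably by presenting their own copy.

Your liposome wells will contain recipient exosomes and three potent growth factors. If those saturate migration, which is plausible though unproven, you'll report a false negative.

Add two groups to this first experiment: GW4869 with liposomes, and GW4869 with donor exosomes at 10 µg/mL. Match DMSO in the original pair. Titrate the inhibitor beforehand, around 10–20 µM, so that vesicle secretion falls while viability holds, and leave it in throughout. Greater migration with add-back than with inhibitor alone would show that donor exosomes support movement when the recipients' supply is reduced.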